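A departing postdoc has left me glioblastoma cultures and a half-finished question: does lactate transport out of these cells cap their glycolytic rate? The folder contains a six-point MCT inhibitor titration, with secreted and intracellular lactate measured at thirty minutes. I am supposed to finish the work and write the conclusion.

Most people would fit secretion against dose, citing raised intracellular lactate as confirmation. But that lactate can restore export, as in pancreatic cancer lines, while slight acidification by drug or medium independently slows glycolysis.

I will instead plot post-lag, 16-hour flux against permeability, monitoring intracellular pH (pHi). Lactate washout gives permeability as initial pHi slope × intrinsic buffering capacity ÷ ([H⁺]in[lactate]in). Proportional loss at constant pHi supports export limitation.

Evidence is mixed, so compensation needs checking here: breast cancer and osteosarcoma output can stay suppressed, and lactate hinders mouse T-cell glycolysis.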